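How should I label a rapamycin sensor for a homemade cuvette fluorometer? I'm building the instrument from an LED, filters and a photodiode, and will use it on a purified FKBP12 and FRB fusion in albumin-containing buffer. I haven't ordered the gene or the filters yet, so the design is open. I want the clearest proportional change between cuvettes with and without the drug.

Most people would first try two dyes, which can help antibody sensors. In this fusion, though, a second dye in the linker lowers the fold change, meaning fluorescence with rapamycin divided by fluorescence without it. Domain order matters too, as a single N-terminal dye responds more with FRB first than with FKBP12 first. ATTO520 beats tetramethylrhodamine and ATTO590 here, but plan your detector around only about 1.5-fold brightening. Order the FRB-first gene, put one ATTO520 at the N-terminus, leave the linker bare, and buy filters for that dye.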